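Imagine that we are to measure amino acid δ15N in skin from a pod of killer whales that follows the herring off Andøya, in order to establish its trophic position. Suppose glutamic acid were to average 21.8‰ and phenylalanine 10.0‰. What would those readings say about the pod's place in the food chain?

Start with algae, where a given amino acid exceeds phenylalanine by an offset β. If each feeding step widens that gap by Δ, then at trophic position TP the gap is β + (TP − 1)Δ. Rearranging gives TP = 1 + (gap − β)/Δ.

Glutamic acid's customary constants yield 1 + (11.8 − 3.4)/7.6, or 2.1. Yet eating herring implies about 4. This shortfall is typical of Norwegian killer whale skin, probably because the real widening is smaller than assumed.

Substituting proline together with its own constants gives:

TP = 1 + (Pro − Phe − 3.1)/4.5.

A proline reading of 27.5‰ would then mean a plausible 4.2.

Nothing in the algebra makes those constants universal. Findings vary between laboratories, and the formula can invert species or, in teeth, killer whale diet groups. A single gap can also conceal modest dietary contrasts. Threonine is no dependable rescue, so first try clustering several amino acids together, judged against known diets.

Test the formula, then, on skin from this pod and from local whales known to eat mammals frequently. If both levels and their order come out right, use it within that population and tissue.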